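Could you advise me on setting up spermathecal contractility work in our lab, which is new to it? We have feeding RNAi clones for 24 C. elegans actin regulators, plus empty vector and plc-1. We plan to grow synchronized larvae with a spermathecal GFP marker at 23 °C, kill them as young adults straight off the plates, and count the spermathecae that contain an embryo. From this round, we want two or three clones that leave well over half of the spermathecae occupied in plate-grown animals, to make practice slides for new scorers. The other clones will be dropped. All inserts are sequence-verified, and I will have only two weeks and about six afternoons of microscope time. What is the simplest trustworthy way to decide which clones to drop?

The aim is to find two or three clones that reliably give many occupied spermathecae, so the costly mistake is keeping a poor one. Weak knockdown could hide a real regulator, but dropping that clone loses nothing needed for practice slides.

Occupancy is an indirect measure of contractility, since it also depends on ovulation rate. That would matter for a mechanistic claim, but here occupancy itself is the desired product. Likewise, the GFP marker or growth at 23 °C might enhance a phenotype, but the slides will use the same strain and conditions.

Handling could distort the count if live animals waited in buffer or anesthetic, because ovulation could stop while embryos continued to exit. Killing them straight off the plates largely removes that interval. Clones that arrest growth or prevent ovulation will give few usable animals or low counts, and are rightly dropped. Clone identity is already verified, and plc-1 will reveal whether feeding RNAi is working while showing new eyes what a trapped embryo looks like.

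The planned screen is therefore the right one. Use the first afternoon to learn the scoring on empty vector and plc-1. Over the next three, score eight clones per afternoon (3 × 8 = 24) alongside both controls, staggering the cultures so that animals have begun ovulating when killed. Examine about 25 animals per clone and record the fraction of scorable spermathecae containing an embryo.

Regrow the best four or five for the fifth afternoon, keep the two or three that reach roughly 70% both times, and drop the rest. The sixth afternoon remains for making slides.

Empty vector should give a minority of occupied spermathecae and plc-1 a large majority. Confidence is high that this will identify effects as large as those required, though whether two or three of these particular clones produce them is less certain.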